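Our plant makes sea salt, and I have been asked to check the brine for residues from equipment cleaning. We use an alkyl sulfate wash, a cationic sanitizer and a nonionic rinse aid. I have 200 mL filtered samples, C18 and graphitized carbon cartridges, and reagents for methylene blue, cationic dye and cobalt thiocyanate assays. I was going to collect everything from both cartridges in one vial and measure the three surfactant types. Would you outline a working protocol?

Surfactant classes change one another's readings in color assays. Even a modest share of your anionic wash can suppress the sanitizer's signal, probably by pairing with it, and a severalfold excess can hide it altogether. The sanitizer also registers as extra rinse aid with cobalt thiocyanate, adding nearly half again at equal concentrations.

Your single vial is therefore the thing to change. C18 favors anionics, carbon favors cationics, and both retain nonionics. Preserve that partial separation until you have the numbers.

1. Run the brine through C18 first. Catch what comes through and apply it to carbon as a separate operation.
2. Wash each cartridge out with 8 mL of acetonitrile into a different labeled vial. Prepare a procedural blank for each cartridge type.
3. Blow the vials dry with nitrogen, and dissolve each residue in an accurately known volume of ultrapure water, around 4 mL.
4. Test both extracts for everything, since neither is pure. Allow 1.1 mL each for the anionic and cationic assays and 1.5 mL for the nonionic assay, adjusting to suit your standards.
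5. Subtract the blank absorbance, divide by the calibration slope, and multiply by any dilution the standards did not receive. This gives each extract concentration, C.
6. Using the extract volumes V, obtain each class's brine concentration as (C₁V₁ + C₂V₂)/200 mL.

Before declaring the sanitizer absent, add a known amount of cationic standard to a replicate of each extract. A weak response suggests it is still being hidden. Question the rinse aid value in any extract containing a similar level of sanitizer.

This approach has limited validation, and strong brine may behave differently from seawater. Process a mixed standard at your own salinity, report its recoveries, and expect sanitizer results to run low. Check methylene blue with and without the other classes too, because the tolerance of ethyl violet with sodium sulfate may not carry over.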